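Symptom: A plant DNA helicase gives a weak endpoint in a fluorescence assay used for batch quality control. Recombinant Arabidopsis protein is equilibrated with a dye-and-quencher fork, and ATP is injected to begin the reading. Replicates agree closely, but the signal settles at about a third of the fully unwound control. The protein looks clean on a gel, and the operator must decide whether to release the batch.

Most people first add more enzyme or purify a fresh batch. Both keep the same order of addition, which can itself halve the endpoint. Instead, incubate one aliquot with ATP and magnesium for five minutes and start it with DNA. Give a second aliquot five minutes with DNA and start it with ATP, matching temperature and final concentrations. A higher ATP-first plateau means the routine assay understates the batch's activity. This behavior is known from one yeast helicase, so a plant enzyme needs its own test. If the endpoints match, examine inactivation, reannealing and ATP depletion.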